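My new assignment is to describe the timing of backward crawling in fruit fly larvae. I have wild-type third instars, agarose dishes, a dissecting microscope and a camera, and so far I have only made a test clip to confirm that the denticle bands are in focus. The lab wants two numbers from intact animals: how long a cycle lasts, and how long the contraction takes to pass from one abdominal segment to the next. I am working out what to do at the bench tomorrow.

I must tie a single filament of dental floss around each larva's thorax and keep it on throughout filming. The continuous squeeze brings on 3–10 backward waves at a time. Simply letting the camera run would give me too few cycles, because larvae seldom string together more than two backward waves. Prodding acts only briefly, and anything glued on may come off the moist cuticle.

My sequence will be as follows.

1. I separate one filament from multistrand floss and make a loose overhand loop.
2. I rinse and blot a larva, then pass the loop over its head under the microscope, stopping short of the first abdominal denticle band.
3. I tighten until the body is dented but uncut, and trim the ends. Slipping or a lack of backward bouts calls for slightly more tension. If peristalsis stops, I start again more loosely on a new animal. These handling details are not established, so I will pilot them.
4. I put the larva on a thin coat of 0.8% agarose, invert the dish, wait 30 seconds, and film for 1–2 minutes at 30 frames per second.
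5. I keep straight bouts of three or more waves, watching for the lopsided contractions common in reverse.
6. I measure A1–A7 lengths between adjacent bands, find the dominant frequency f in A7, and compute each segment's multitaper coherence with A7 at f.
7. Where coherence is significant, I divide unwrapped phase in degrees by 360f and regress these delays on segment number. The slope's magnitude is the intersegmental delay, and 1/f is the period.

I expect cycles of around two seconds. Abdominal phasing under the tie is not detectably different from that of backward waves in isolated nervous systems, though the evidence is limited. I will call the behavior constriction-induced and claim nothing about thoracic motion, spontaneous speed or natural reversal rates.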